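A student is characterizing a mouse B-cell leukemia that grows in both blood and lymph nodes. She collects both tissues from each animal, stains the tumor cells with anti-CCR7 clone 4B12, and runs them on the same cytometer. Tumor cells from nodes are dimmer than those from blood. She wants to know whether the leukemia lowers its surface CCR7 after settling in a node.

**Question 1. Why should she first stain paired aliquots with and without a brief acid wash?**

Nodes are rich in CCR7 ligands, and bound chemokine, especially CCL19, reduces 4B12 binding. A tumor cell could keep all its surface receptors and still look dim. Direct staining cannot separate this from receptor loss, whereas acid strips the ligand and uncovers the receptor.

**Question 2. How should she do it?**

She should first load blood tumor cells with CCL19 on ice and check that their staining falls. Evidence for masking is limited and differs between labs, so it may not apply to her leukemia. If it does, she pilots washes of about 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. She takes the shortest that restores staining while preserving viability, lineage markers and CCR7 signal on unloaded cells.

She keeps fresh samples cold, because warmth permits ligand release and receptor recycling. She splits every sample, including blood, into acid-washed and mock-washed aliquots, each with a fluorescence-minus-one control. After the chosen exposure, she immediately neutralizes with excess cold buffered medium and washes twice. All aliquots then receive identical staining with a viability dye, in the cold if the signal permits.

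**Question 3. How should she interpret the measurements?**

Within the same tumor gate, she calculates background-subtracted median fluorescence, S. The masked fraction is roughly 1 − S(mock)/S(acid). She reports both signals and tests whether washing changes the difference between tissues.

If node cells rise to match washed blood cells, occupancy is the likely explanation, and measuring CCL19 would help confirm it. If the gap closes because blood cells fade, she should suspect acid damage. A remaining gap calls for permeabilized staining and mRNA measurements, since stripping cannot reveal internalized receptor or correct for reduced synthesis.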